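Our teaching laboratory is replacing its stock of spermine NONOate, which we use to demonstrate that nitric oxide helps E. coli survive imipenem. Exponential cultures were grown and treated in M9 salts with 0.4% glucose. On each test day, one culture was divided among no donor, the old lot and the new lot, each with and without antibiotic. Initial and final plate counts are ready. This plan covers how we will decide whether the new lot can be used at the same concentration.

The cultures were in minimal glucose throughout, which suits this comparison. In rich broth, E. coli seems to preserve much of its proton motive force during nitric oxide exposure, so even a good donor lot can appear inactive against imipenem killing. These cells had no such nutrients, and a standard paired analysis can proceed without further media.

1. We will express survival in every tube as final CFU divided by initial CFU.

2. We will confirm that imipenem alone killed substantially, that neither lot killed alone, and that the old lot gave its customary protection.

3. For each lot and day, we will compute P = log10(survival with donor and imipenem / survival with imipenem only).

4. We will subtract the old lot's P from the new lot's P within each day and estimate the mean difference with a confidence interval. Duplicate plates will be averaged beforehand.

We will accept the new lot if that interval lies within a margin chosen before examining the counts, such as 0.3 log units either way, or about twofold. The acceptance record will specify M9 glucose.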